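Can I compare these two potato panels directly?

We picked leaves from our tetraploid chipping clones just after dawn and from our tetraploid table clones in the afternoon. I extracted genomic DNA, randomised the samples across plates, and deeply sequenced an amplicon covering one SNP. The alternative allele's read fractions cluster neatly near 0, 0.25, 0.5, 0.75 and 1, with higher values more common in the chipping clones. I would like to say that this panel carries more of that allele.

A hasty verdict of "confounded by picking time" would throw away a sound comparison. That objection applies to allelic ratios in RNA, where the two alleles can respond differently as the day passes, so groups must be interleaved and order modelled.

You sequenced genomic DNA. A clone carries the same alleles at dawn as in the afternoon, and your clusters match zero to four copies. Call each clone's dosage and compare the panels as usual, allowing for relatedness if you run a test. You need neither fresh leaves nor a time covariate.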